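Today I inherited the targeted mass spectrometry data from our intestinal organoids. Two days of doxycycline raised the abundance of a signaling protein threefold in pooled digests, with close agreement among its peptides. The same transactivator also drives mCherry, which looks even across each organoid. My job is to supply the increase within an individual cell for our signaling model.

I should immunostain matched treated and untreated organoids for the signaling protein before supplying a number. A digest averages over cells, and even mCherry cannot show that a different protein accumulates everywhere. I don't know how common patchiness is, so I need to look.

If all cells brighten together, threefold will do. Otherwise, I will count cells by nuclear stain and find the fraction, f, above a threshold set from untreated organoids. With comparable cells and unchanged nonresponders, responders are at 1 + (3 − 1)/f times baseline, or ninefold if a quarter respond. I would then model the two groups separately.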